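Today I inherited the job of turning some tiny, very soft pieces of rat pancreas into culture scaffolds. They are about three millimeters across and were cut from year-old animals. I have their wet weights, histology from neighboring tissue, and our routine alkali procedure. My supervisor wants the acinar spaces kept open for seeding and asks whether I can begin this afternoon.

Their softness makes me think of embryonic and newborn pancreas, which can collapse on losing its cells and needs 5 minutes in 5 mM EDC beforehand. But that weakness goes with immature matrix, and these rats were a year old. Cutting adult tissue small doesn't make its matrix young, so I have no reason to crosslink it. I'll start today with our normal acetone, NaOH and DNase treatments, ending the alkali at transparency and washing well. As always, I'll check cell removal and compare the acinar outlines with the native histology.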